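Labels that seem exclusive often turn out to be shared once they are used beyond their original tests.

When researchers reprogram rat fat stromal cells toward myelin-forming cells, the marker O4 looks like proof of success. Yet one reprogramming factor alone switches it on without completing the conversion, so counting marked cells overrates the recipe.

When microbiologists give mice Staphylococcus aureus, they often recognise their strain by seven genes. Bacteria already living in the mice can match at all seven, making failed colonisation look successful. In both cases, the intended population is credited with another's contribution.

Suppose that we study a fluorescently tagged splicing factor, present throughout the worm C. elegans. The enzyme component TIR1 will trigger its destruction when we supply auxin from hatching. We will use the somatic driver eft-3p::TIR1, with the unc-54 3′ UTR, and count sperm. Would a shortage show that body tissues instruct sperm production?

Here "somatic" is the trusted label, and germ cells may be its unrecognised members. A job done inside them would then look like instruction from outside.

This driver can indeed deplete germline proteins, probably because some TIR1 is made there. Laboratories get mixed results, so check by measuring the factor in germ cells under the actual treatment, against worms without TIR1. Then compare depletion in the germ line alone with depletion in single body tissues. If somatic depletion reduces sperm while germ cells retain the factor, body tissues influence sperm production, though this could reflect general support rather than instruction.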